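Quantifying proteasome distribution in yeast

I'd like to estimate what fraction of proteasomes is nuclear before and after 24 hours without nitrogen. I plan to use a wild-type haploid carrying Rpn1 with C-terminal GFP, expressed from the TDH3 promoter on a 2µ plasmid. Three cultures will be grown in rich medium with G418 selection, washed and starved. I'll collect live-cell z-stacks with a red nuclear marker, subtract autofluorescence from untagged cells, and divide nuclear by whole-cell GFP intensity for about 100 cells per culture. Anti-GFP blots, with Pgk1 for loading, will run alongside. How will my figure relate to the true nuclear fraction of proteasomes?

Your ratio measures where GFP is, so it represents proteasomes only if nearly all the GFP is in assembled particles. The tag could in principle hinder assembly, but Rpn1 tolerates C-terminal GFP well, and haploids can grow normally with it as their only copy of this essential subunit. I wouldn't expect much error from that.

The expression level is a much larger problem. TDH3 is among the strongest yeast promoters, and a 2µ plasmid is present in tens of copies, varying widely between cells. As a rough estimate, you will make ten to a hundred times the normal amount of Rpn1, while its partners stay near their usual levels and untagged Rpn1 competes for them. Even a tenfold excess leaves about 90% of the fusion without a proteasome to join. Some will be degraded, but the remainder will probably dominate the image as free subunit or aggregates. The blot won't reveal this, since assembled and unassembled fusion run identically on a denaturing gel.

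Starvation adds a second difficulty. Autophagy delivers both proteasomes and surplus fusion to the vacuole, where GFP outlasts Rpn1. Any fluorescence persisting there enters your denominator although it no longer marks a proteasome, and after 24 hours this could be substantial.

Your figure will therefore mainly describe surplus Rpn1-GFP. It will most likely underestimate the strong nuclear enrichment of proteasomes in growing cells, although the free subunit's own import makes the bias hard to predict, and the change on starvation won't be reliable either. Tag RPN1 at its chromosomal locus under its own promoter, confirm incorporation on a native gel in both conditions, and measure the vacuole separately so you can exclude it. An endogenously tagged core subunit, such as Pre10, would show whether core particles behave the same way.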